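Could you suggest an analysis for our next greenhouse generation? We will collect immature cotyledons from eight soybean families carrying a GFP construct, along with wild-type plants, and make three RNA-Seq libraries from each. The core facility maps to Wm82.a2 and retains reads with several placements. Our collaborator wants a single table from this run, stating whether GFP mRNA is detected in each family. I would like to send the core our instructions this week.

Your core's standard workflow will do. With this tissue and these mapping settings, extra work is needed when someone tallies differentially expressed genes or divides them into functional classes. Pieces of ribosomal DNA carry ordinary gene identifiers in Wm82.a2, and dozens can land on one side of such a tally. Your table records only the detection of GFP mRNA, which is unrelated to rRNA, so those models have no bearing on it.

1. Have the core add the construct sequence to the reference, since the soybean assembly contains no GFP.
2. Run the normal quality checks and alignment, and confirm that commonly expressed cotyledon genes are well covered in every library.
3. Count the reads in the GFP coding region, and check that they spread along its length.
4. Examine the wild-type libraries in the same way to establish the level of stray reads.

Enter a family as detected when its replicates show coverage clearly above that level, and send the table to your collaborator with the supporting counts.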